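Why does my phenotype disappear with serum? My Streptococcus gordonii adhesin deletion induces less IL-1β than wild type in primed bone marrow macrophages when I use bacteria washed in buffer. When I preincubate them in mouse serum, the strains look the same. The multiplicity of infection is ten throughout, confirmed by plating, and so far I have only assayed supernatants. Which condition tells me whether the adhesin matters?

Supernatant IL-1β arises from signals delivered by ingested bacteria, by those remaining outside, or by both. Serum can change how many get in, unequally between strains, and can also suppress release through altered signaling. Extra mutant uptake could therefore be covering a deficit, but your pattern doesn't establish that. Poor mutant uptake could equally be exaggerating the deficit in buffer.

Rerun all four groups with and without cytochalasin D. Give them 30 minutes for ingestion and an hour in antibiotics effective against both strains, then wash, lyse and plate. Divide recovered colonies by input colonies to get the fraction internalized and confirm that the drug blocked entry. Back this up with inside/outside staining, since dead bacteria form no colonies. Collect cytokine and survival counts later from duplicate wells.

Masking is supported if serum puts more mutant inside for the same IL-1β and the block reduces release. If an effective block leaves release untouched in both strains, look for another explanation. You can also adjust the inocula until internal loads match and see whether the deficit returns.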